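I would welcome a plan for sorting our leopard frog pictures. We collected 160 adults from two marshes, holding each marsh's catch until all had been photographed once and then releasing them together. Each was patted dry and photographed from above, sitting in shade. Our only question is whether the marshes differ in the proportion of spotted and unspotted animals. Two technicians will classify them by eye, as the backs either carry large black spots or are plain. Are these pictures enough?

Yes, they suit that purpose. Dry, seated frogs become troublesome when a program must recognise individuals from fine details of their backs and legs. Tiny shadows from the skin can then act as false features, and tucked limbs hide useful marks. For that work, you would photograph them submerged while a helper gently held the legs back by the ankles.

Here, people are deciding whether a back has large black spots. Skin texture cannot plausibly create or erase that difference, and the back is visible while the frog sits. Holding each catch until the end also prevented double counting, so no individual matching is needed.

Shuffle the images and hide the marsh labels. Have both technicians score them independently, then resolve any disagreements. For each marsh, divide the number of unspotted frogs by the number scored and give a binomial confidence interval. Compare the two sets of counts with Fisher's exact test. You can keep the same photographic routine for the next survey of this kind.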